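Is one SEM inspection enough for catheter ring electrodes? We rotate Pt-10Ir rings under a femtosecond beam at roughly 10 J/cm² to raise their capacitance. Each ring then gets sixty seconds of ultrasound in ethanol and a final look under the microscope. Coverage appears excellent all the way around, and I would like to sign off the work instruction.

Change the cleaning before you sign. Even that brief bath can snap 5–10 µm fragments from the texture itself, costing capacitance and charge storage while leaving a surface that passes inspection. Try CO₂ snow, turning the ring so the jet reaches every side. Expect similar stability, smaller losses (pieces up to 2–4 µm) and usually better electrical performance. Those sizes rest on limited imaging, so photograph marked sites on your rings before and after cleaning. Adjust nozzle distance and spray time until the redeposited nanoparticles disappear with the fewest missing features.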